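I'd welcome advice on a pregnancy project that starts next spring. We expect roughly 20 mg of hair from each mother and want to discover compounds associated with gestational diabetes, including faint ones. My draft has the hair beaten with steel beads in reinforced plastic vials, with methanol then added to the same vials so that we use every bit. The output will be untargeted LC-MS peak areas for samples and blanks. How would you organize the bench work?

Each peak area in your table will be the sum of what the methanol takes from the hair and any overlapping signal it picks up during preparation. When extraction takes place in the milling vial, that second contribution grows. It grows in your blanks too, so a faint but real metabolite can fail the blank filter and vanish from the table. Using every bit of hair can thus cost you the compounds you hope to discover.

Keep the vial for dry grinding only. Dry the washed hair under vacuum until its mass stops changing, since even hair that feels dry holds water, and then mill it. Tare a fresh Eppendorf tube, pour in the loose powder without the beads, and record the mass. Resist washing the last traces across. Now add your methanol and extract.

Give the blanks identical handling, including the milling and a pretend pour. A workable rule is to keep features that reach at least three times the blank. To account for the powder left behind, express each retained area per milligram transferred, and test those values against diabetes status.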